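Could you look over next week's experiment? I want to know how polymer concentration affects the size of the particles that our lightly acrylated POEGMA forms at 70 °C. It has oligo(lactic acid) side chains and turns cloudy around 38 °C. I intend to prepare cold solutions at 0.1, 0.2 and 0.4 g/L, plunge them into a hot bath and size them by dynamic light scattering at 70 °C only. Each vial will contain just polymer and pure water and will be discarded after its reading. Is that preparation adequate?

Yes, heat them in water as you propose. That preparation causes trouble when the aim is to lock this polymer into nanogels with a dithiol and triethylamine. The particles then look convincing while hot but fall apart on cooling, and lasting ones are made by dripping the reagents from tetrahydrofuran into hot water. Your vials contain no crosslinker, and your question ends with the hot reading, so temporary aggregates are exactly what you need to measure.

Dissolve the polymer fully in the cold, and use the same volume and type of vial throughout so that every sample heats alike. Stay with pure water, since salt can make the aggregates much larger. Bring the bath, cuvettes and instrument to 70 °C beforehand, give each sample the same time in the bath, and transfer it quickly. Enter the viscosity and refractive index of water at 70 °C in the software.

Record diameter, distribution width and scattering intensity for separately prepared replicates. Then plot diameter against concentration and report it as aggregate size at 70 °C.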